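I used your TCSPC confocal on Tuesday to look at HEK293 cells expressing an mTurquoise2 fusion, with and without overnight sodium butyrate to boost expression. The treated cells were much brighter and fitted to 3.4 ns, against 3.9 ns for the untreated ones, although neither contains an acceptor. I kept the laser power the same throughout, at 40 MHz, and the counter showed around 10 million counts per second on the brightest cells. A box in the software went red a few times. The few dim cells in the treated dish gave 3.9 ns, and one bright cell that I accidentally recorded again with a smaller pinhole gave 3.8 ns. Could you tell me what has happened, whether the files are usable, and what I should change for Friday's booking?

This is almost certainly photon pile-up, and the red box was most likely the count rate warning. At 10 million counts per second and 40 MHz, you were detecting a photon for every four laser pulses. The detector and electronics are briefly blind after each photon, so later ones are preferentially lost and the decay looks too short. Your dim treated cells and the smaller pinhole recording both point to brightness as the cause, with no sign that butyrate changes the lifetime.

Files from dim cells are usable, but check their peak count rates, including those in the untreated dish. Don't report lifetimes from the bright cells, even if the fits look good. You may be able to rescue their dimmer regions by masking bright pixels, or apply a pile-up correction if the software offers one, but repeating the measurement is safer.

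For Friday, I would do the following:

1. Set the laser power on the brightest cell you intend to measure. Aim for about 1 to 2% of the repetition rate, or 400,000 to 800,000 counts per second, in its brightest region. The counter may average over the frame, including dark background, and understate the peak.
2. Accumulate for longer, typically 60 to 90 seconds, aiming for at least 1,000 photons per pixel after binning for a single-exponential fit.
3. Stay at 40 MHz, since mTurquoise2 needs the 25 ns window to decay almost completely.
4. Record one bright cell at your chosen power and again at half that. If the lifetimes agree within about 0.05 ns, you are fine. If the lifetime rises, reduce the power and repeat.
5. Stop and turn the laser down whenever the box goes red.

Both dishes should then read about 3.9 ns. If the untreated cells are bright enough, skip the butyrate. Keep the same count limit when you add an acceptor, because Tuesday's artefact would have looked like 13% FRET.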